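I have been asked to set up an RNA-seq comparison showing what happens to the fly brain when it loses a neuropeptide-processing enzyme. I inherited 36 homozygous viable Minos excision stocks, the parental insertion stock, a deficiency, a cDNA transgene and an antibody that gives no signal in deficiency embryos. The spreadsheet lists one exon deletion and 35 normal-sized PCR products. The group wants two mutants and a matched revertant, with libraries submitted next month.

Every fold change will be measured against that revertant, so I need to know that it makes the enzyme. Its band only tells me the distance between two primers. A Minos line can lose the element completely, keep its exons and still lack detectable protein. If I picked such a line as my control, I would compare mutant with mutant and conclude that the enzyme does little. My second mutant could also be among those 35 stocks.

I will therefore stain all 36 first, alongside positive and null controls, and measure background-subtracted intensity in unsaturated images. Lines reproducibly below the control range get crossed to the deficiency and compared with the corresponding heterozygotes. For those that fail to complement, I will test cDNA rescue and then sequence the whole locus, introns included, against the parental chromosome and a verified revertant.

This concern rests on one characterized allele, so only my own staining will show whether it applies here. No RNA gets extracted until the control has shown normal protein and a normal phenotype.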